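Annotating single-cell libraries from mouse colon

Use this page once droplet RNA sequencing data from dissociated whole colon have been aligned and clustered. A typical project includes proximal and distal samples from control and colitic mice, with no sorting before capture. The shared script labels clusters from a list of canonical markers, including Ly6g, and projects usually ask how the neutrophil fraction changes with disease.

Ly6g is a normal product of distal absorptive colonocytes, which express both RNA and protein without inflammation. Proximal epithelium expresses little or none. Labelling by this gene can therefore turn distal lining into apparent neutrophils.

1. Remove Ly6g from the script's neutrophil definition. A higher cutoff will not help, because colonocytes can carry more of the transcript than neutrophils do.
2. Annotate epithelium first with Epcam and Krt8, then require Csf3r and Cxcr2 without those genes for neutrophils. This is the essential safeguard against mixing the two.
3. Keep cells that coexpress Ly6g and Epcam unless other evidence marks them as doublets. Automatic removal would discard real colonocytes.
4. Calculate neutrophils as a fraction of recovered cells for each mouse and segment. Expect small fractions even in disease, partly because dissociation loses neutrophils.
5. Inspect the controls, where neutrophils should be nearly absent. The expression pattern rests on limited evidence, mainly from female BALB/c mice, so plot Ly6g against Epcam by segment to confirm it in your animals.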